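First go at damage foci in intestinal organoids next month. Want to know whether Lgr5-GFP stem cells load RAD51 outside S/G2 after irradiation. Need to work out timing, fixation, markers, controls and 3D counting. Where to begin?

Start with a small pilot to identify stem cells irradiated in G1: sham versus 6 Gy, fixed at 2, 4 and 6 hours, with 10 µM EdU from 30 minutes before irradiation until fixation. Score EdU-negative 2N nuclei, cross-checked with geminin in parallel wells.

Cells irradiated in G2/M can divide and pass this gate, so duplicate the 2-hour wells with nocodazole from an hour before irradiation until fixation, titrating from 50 ng/mL until sham anaphases disappear. G1 foci that vanish were probably inherited.

Release organoids from Matrigel on ice, fix in 4% formaldehyde for 30 minutes, permeabilise, click, then stain for RAD51 and GFP, since copper quenches GFP fluorescence. BSA-coated tips will limit losses.

Irradiated S/G2 cells are your positive control, including in nocodazole, with parallel gamma-H2AX staining confirming damage. Lgr5-GFP can be mosaic, so score only GFP-positive crypts.

For counting, take 0.3 µm confocal steps, segment with Cellpose and hand-check 50 nuclei. If depth spoils the DAPI measurements, dissociate and cytospin.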